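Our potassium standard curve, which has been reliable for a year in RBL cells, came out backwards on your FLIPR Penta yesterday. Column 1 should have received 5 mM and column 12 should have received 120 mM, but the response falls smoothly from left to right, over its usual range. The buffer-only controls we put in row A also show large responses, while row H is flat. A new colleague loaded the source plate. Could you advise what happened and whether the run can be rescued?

The source plate was almost certainly loaded rotated by 180 degrees. That reverses the columns and puts the row A controls into row H, exactly as you saw. The run should be recoverable.

1. Confirm the orientation if the plate is still in place, or ask your colleague. Also check that the source was filled according to the map.
2. Keep the original file and relabel a copy, so A1 received source H12, A2 received H11, and so on. Any differences in cell treatment stay in their original positions.
3. Recalculate using row H as the buffer control, including any automatic control subtraction.
4. If the curve matches your historical values, keep it and record the correction.

Marking the A1 corner on the plates and deck should prevent a repeat.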